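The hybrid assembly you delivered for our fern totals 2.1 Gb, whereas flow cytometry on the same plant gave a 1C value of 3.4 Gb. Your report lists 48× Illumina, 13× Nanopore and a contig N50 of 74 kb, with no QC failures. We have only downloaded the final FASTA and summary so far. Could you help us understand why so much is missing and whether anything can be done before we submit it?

The likeliest explanation is collapsed or unassembled repeats, which are abundant in ferns and hard to resolve with 13× Nanopore. Regions with few long reads may also have dropped out. Passing QC does not establish completeness.

Please hold the submission while we compare the Illumina reads with the assembly. Excess depth over repeats would indicate collapse, whereas missing single-copy k-mers and low BUSCO would indicate lost sequence, which we could try recovering from filtered contigs or by reassembly. A k-mer size estimate will also cross-check the 3.4 Gb, so please send your cytometry standard and ploidy, if known.

If the genes are largely complete, you can submit it as a draft, stating both sizes. Recovering most repeats would probably require about 30× long reads, preferably HiFi.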